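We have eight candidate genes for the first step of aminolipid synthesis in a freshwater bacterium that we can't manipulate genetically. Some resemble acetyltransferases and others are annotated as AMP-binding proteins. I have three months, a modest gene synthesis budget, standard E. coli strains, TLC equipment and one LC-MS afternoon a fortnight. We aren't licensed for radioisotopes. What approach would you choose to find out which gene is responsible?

I'd express all eight separately in E. coli and look for new lipids by LC-MS, testing the AMP-binding candidates in lysates too. Living cells usually suit acyl-ACP-dependent enzymes, but an adenylating enzyme can make nothing detectable there, possibly because free fatty acid is scarce. Favour the acetyltransferase-like genes, especially any resembling olsB or glsB or sitting beside an O-acyltransferase.

Amplify the genes from genomic DNA, saving synthesis for those that express poorly, and clone them into a His-tagged pET vector. Include empty vector and a known synthase such as olsF as controls. Induce 25 mL BL21(DE3) cultures with 0.1 mM IPTG overnight at 20°C, adding the headgroup amino acid at 5 mM, and check for soluble protein.

Incubate the lysates for an hour at 30°C and pH 8 with 5 mM ATP, 10 mM magnesium chloride, about 1 mM amino acid and fatty acid sonicated in Triton X-100. Try palmitate and the expected hydroxy acid separately, since the chain in the mature lipid may give a much weaker signal.

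Use an acidified Bligh and Dyer extraction and keep the medium too. The first product should have just one chain, probably an E. coli one in cells, so search both polarities for headgroup fragments as well as predicted masses. Prescreen by TLC with primuline, but inject the negatives too, alongside your native extract.

Allow a month for cloning, a month for screening and a month for confirmation by supplying deuterated amino acid and assaying purified protein. If nothing appears, coexpress the neighbouring genes, since the intermediate may barely accumulate. Then repeat the lysate assays with native fatty acids, with and without CoA.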